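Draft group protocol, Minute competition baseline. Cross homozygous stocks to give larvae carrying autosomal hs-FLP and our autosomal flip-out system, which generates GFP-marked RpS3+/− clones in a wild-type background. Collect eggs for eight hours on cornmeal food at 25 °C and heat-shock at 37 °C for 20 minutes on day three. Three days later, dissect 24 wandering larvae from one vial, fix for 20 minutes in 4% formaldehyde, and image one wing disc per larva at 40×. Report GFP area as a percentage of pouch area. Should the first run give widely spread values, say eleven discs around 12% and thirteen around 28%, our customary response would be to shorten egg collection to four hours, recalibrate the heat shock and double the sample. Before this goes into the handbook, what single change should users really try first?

The shape of the spread matters more than its width. Eleven discs near 12% and thirteen near 28% suggest two classes of larvae in roughly equal numbers, so a useful change should explain a split.

A shorter egg collection tightens age but yields fewer larvae. Eight hours is approaching one disc cell cycle and could affect clone number and size, yet it should produce a continuous spread, and choosing wandering larvae narrows the final stage further. A moult falling near the shock could create a step, but that requires an additional assumption about heat sensitivity.

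A weak heat shock gives few clones and noisy areas, whereas a strong one merges clones and shelters Minute cells from wild-type neighbours. Coverage of 12% to 28% suggests neither extreme. Uneven heating within the food is possible, but should again give a gradient. One vial excludes differences between food batches or separate shocks, and fixation is unlikely to produce a more than twofold split in an area ratio. Doubling the sample would only define the same two groups more clearly.

Genotype could give an even split, but homozygous parents and autosomal transgenes leave no balancer or X-linked FLP to segregate. What still segregates one to one is sex, which the protocol does not record. Males and females differ in growth and its signalling, and could therefore differ in clone induction or in how efficiently Minute cells are eliminated. Eleven and thirteen fit that ratio well, although the counts neither prove the link nor indicate which sex would be higher.

The first change should be to sex each larva before dissection, using the much larger male gonads visible through the body wall, and to report GFP area separately for males and females, with all other settings unchanged. Sex is the most likely explanation rather than an established one, but confidence is high that this is the right first step, since it costs minutes and one run will test it.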